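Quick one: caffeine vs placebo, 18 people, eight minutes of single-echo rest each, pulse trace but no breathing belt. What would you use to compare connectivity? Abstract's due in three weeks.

I'd compare Fisher z correlations within and between networks, using the Schaefer 100 atlas averaged into its seven networks. Assuming everyone had both conditions, use paired permutation tests on two or three comparisons chosen beforehand. With 18 people, you have 80% power only for effects around dz = 0.7 before correction, so testing every edge is unlikely to pay off.

Run fMRIPrep, then XCP-D or Nilearn, regressing 24 motion terms plus five aCompCor components each from white matter and CSF. These catch some of the breathing noise you couldn't record. Filter data and regressors alike at 0.01 to 0.1 Hz, censor frames above 0.3 mm displacement, and require about five clean minutes per scan. From the pulse trace, add heart rate convolved with the cardiac response function.

Run everything with and without global signal regression, deciding now which is primary. I'd pick the version with it, because caffeine can alter breathing and tends to reduce global signal amplitude, shifting correlations everywhere. It also removes real arousal effects, so report both, along with motion, heart rate and global signal amplitude by condition.

A seed analysis is better if your hypothesis names one region, and ICA with dual regression if you want spatial maps. The network-based statistic suits an exploratory search for distributed changes.

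Preprocess one person today to catch problems, and aim to finish the analysis in week two. In the abstract, give effect sizes with confidence intervals and say "BOLD connectivity", since caffeine constricts cerebral vessels and these data can't separate vascular from neural effects.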